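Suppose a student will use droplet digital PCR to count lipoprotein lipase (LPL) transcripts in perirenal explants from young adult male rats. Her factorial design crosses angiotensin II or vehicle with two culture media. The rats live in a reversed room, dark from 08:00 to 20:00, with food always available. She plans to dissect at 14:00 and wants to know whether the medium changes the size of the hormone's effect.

Question 1. What should she expect from tissue taken at 14:00?

She should expect no detectable suppression, because 14:00 is mid-dark in that room. Angiotensin II lowers LPL mRNA in fat collected from fed rats 6 or 12 hours after lights-on, but not detectably at mid-dark or lights-on. She could wrongly conclude that neither medium supports a response.

Question 2. Would more precise counting, fasting the donors or resting the explants solve this?

Counting more precisely doesn't make tissue responsive, and a 12-hour fast removes the response even at the six-hour point. Whether collection time still matters after about two days of preculture is an open question, so she shouldn't depend on a rest.

Question 3. How should she run the experiment?

The default is six hours after lights-on, which here means 02:00. Twelve hours also works for mRNA and falls conveniently at 08:00. She should leave food available, collect at 08:00, keep preculture length constant, and divide each rat's fat among all four conditions, using 1 µM angiotensin II for 12–24 hours.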